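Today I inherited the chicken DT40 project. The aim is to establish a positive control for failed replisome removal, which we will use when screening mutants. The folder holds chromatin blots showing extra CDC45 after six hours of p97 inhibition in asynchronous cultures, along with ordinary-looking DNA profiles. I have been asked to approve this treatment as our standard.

Would those profiles look different if every phase had stopped? They would not, and stalled forks would still contribute CDC45. Human lines appear to behave that way under p97 inhibition, but I must check DT40 myself.

I'll give 10 µM EdU for 20 minutes, wash, then split into drug and vehicle. These cells cycle quickly, so I'll sample immediately and every two hours. For undivided labelled cells, I'll plot (mean DNA − G1 peak)/(G2 peak − G1 peak). If controls approach 1 while treated cells linger near 0.5, I cannot approve this as a clean unloading standard.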